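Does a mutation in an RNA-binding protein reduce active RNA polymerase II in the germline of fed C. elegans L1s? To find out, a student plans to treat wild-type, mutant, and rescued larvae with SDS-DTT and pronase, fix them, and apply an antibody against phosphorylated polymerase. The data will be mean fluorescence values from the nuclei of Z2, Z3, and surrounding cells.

Fluorescence arises only where antibody reaches its target. Roughly, F = k × A × P, where A is target abundance, P is accessibility, and k covers staining and imaging settings. Comparing F between strains therefore requires similar P.

Equal pronase times do not ensure this. Strains with no reported cuticle defect may need 7 minutes or 15–30, so one duration can leave P near zero in one strain while disintegrating another.

It follows that digestion must be matched by its visible effect. Inspect 1–2 µL from every tube every few minutes. When fragments and dust-like single cells start increasing, stop that tube's 100 µL digest with 900 µL L-15 containing fetal bovine serum, wash, and fix. If larvae remain whole at 30 minutes, darkness says nothing about A.

Neighboring nuclei should share similar P, so F(germ)/F(nearest soma), measured in one slice and averaged per worm, approximately cancels the remaining variation. This requires somatic signal that is present and unaffected by genotype.

These timings come from one laboratory, so pilot each strain and check whether its ratios drift with digestion time.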